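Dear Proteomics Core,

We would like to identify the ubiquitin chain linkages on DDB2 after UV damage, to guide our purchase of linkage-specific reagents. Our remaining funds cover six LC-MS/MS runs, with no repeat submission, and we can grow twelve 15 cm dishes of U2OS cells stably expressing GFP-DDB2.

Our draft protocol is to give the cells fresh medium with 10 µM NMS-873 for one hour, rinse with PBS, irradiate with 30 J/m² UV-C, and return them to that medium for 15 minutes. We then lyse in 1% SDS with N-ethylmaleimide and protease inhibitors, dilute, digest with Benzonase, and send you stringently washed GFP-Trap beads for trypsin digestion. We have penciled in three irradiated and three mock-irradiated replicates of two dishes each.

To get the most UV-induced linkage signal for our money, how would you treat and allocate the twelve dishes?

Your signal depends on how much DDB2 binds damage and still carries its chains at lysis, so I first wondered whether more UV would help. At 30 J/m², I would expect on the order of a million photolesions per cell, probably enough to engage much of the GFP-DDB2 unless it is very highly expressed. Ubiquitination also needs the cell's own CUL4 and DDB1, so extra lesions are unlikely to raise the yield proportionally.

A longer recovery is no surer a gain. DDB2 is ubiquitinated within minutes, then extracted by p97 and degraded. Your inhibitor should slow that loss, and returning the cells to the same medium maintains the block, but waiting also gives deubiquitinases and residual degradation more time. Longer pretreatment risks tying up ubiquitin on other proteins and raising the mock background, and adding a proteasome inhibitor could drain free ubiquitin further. Could the planned hour already be long enough to do that? Blocking p97 strands ubiquitin on substrates throughout the cell, and the chains you want must be built in a burst from whatever remains free. Before irradiation there are no UV-induced chains to protect, so the pretreatment could cost more signal than it saves. Even increased retention of DDB2 on chromatin would not prove that it carried more ubiquitin. Results with these inhibitors vary between laboratories, so this needs checking in your line.

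Seed a few small wells for vehicle and NMS-873, each with and without UV, and blot the GFP pulldowns for ubiquitin and DDB2. That costs no mass spectrometry runs and shows which treatment gives the larger induced signal per unit of recovered protein.

Unless the inhibitor clearly wins, treat all twelve dishes without either p97 or proteasome inhibitor. Keep three irradiated and three mock replicates of two dishes each, and use your denaturing lysis 15 minutes after 30 J/m².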